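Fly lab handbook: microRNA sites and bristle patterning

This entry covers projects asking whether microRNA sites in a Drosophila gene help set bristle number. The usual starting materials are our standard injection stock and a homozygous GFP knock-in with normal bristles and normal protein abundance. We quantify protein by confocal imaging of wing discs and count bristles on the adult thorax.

1. Inject both stocks to make identical edits, and retain both parents. This step matters most, because GFP can weaken a protein enough to hide overexpression defects while leaving the starting stock normal.
2. Remove sites precisely, alone and in combination. Sites may be redundant, and larger deletions can take out positive elements.
3. Quantify expression in GFP flies as mutant signal over parental signal, each with background subtracted. Match disc age and region, since both affect expression.
4. Run RT-qPCR in both backgrounds to establish that the edit affects mRNA comparably.
5. Base bristle conclusions on untagged flies, whose protein is unaltered. Count tagged flies alongside, because weaker defects at similar derepression indicate interference.
6. Assay a direct target in both parents, since this tests activity, which a blot cannot.
7. Approve the GFP stock for phenotyping only if a moderate allele behaves alike in both backgrounds. A severe allele can push even a weakened protein past the threshold. These precautions rest on one fusion in worms, so judge each stock individually.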